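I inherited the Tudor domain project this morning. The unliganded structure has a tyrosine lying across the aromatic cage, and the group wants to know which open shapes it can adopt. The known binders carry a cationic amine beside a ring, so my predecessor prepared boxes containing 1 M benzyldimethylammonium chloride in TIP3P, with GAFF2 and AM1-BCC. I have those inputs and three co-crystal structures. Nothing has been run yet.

Most people would launch the boxes and watch the tyrosine, assuming that cations avoid one another. But if the cage stayed shut, I wouldn't know why. With this much chloride, electrostatic repulsion fades over about 3 Å, and these cations carry rings that can stack. I could have 1 M on paper and much less available to the protein.

So my first job is an unmodified pilot in which I watch the probes. I'll plot g(r) between ring centres and follow cluster sizes. If they mix, I'll leave them alone. A big peak between 3.5 and 6 Å, together with stacks that persist, means I need to intervene.

In that case, I'll fix a dummy atom with no charge at each ring's centre. Pairs of dummies get U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], where Rmin is 12 Å and ε is 0.0001 kcal/mol. The radius looks enormous, but the tiny ε makes the cost about 3.6 kcal/mol at 5 Å and 0.4 at 6 Å.

I can see two easy mistakes. The frcmod wants Rmin/2, so I must type 6 Å. Also, combining rules would make the dummy push on water and the cage rings, so I must zero all its cross terms with changeLJPair.

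I'm borrowing these numbers from isoindoline, on thin evidence, so I'll accept them only once my own g(r) loses its stacking peak and flattens near one. I may also lose states that hold two probes.

Production will be ten 20 ns replicas, each minus its first 10 ns, plus a separate acetonitrile set. I'll cluster by cage side-chain RMSD and look through the small clusters, measuring volume and cross-cage distance. Finally, I'll dock the three ligands into the open candidates, aiming for less than 2 Å from their crystal poses.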